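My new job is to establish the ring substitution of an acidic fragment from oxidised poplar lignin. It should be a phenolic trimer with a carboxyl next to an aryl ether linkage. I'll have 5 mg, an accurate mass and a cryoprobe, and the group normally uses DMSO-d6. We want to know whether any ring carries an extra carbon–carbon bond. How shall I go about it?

I would recognise that bond mainly by a proton's failure to appear. Evidence of that kind is ambiguous, because an atom that has been replaced and an atom whose signal is too diffuse to detect leave the same blank.

Salvianolic-type acids with this ether and carboxyl arrangement can lose individual aromatic and oxymethine signals in DMSO-d6, possibly because they switch between conformations at an intermediate rate. Whether my fragment does so is unknown. If it does, I would report a cross-link that doesn't exist, and a blank in the room-temperature HSQC could seem to confirm it.

I'll therefore read the first count as "at least this many". I'll compare C–H plus exchangeable protons with the formula, and look for couplings that lack partners. Then I'll add a few microlitres of D2O and recount. Any newly visible C–H signal would show that the first count was short. Should gaps persist, I'll record HSQC and HMBC at around 328 K. I'll propose an extra bond only with a balanced formula and HMBC correlations that support it.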